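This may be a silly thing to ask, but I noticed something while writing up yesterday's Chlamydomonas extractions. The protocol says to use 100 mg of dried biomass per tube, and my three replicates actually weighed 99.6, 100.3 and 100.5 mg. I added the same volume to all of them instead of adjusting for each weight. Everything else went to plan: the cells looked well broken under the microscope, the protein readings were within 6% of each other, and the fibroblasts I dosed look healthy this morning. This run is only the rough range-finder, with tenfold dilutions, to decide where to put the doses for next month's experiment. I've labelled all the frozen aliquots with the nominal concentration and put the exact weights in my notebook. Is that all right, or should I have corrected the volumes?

Yes, that is all right, and there was no need to correct the volumes. Your largest deviation was 0.5%, which is comparable to ordinary pipetting error and negligible beside tenfold dilution steps. Protein readings within 6% also show that the extractions were consistent.

Keep the nominal concentration on the aliquots and write something like "100 ± 0.5 mg of dried biomass per tube, extracted in a fixed volume". The same weighing precision will be fine for next month's experiment, so go ahead and choose your doses from this run.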